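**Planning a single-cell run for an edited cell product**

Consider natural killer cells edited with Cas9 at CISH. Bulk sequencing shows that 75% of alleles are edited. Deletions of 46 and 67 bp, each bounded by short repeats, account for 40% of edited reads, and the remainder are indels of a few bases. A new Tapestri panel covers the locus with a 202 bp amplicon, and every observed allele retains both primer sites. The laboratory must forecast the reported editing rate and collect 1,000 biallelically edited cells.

The forecast should be about 45%, the frequency of small indels alone. Carrying over the bulk figure is unsafe because droplet sequencing can substantially under-report long deletions in short amplicons, even where both primers bind. The proposed cause is poor recovery of shortened products, which then fail typical filters of ten reads and a 20% allele fraction.

1. **Sort the bulk edits by length.** Record the edited fraction, E, and the share of edited reads with deletions above about 40 bp, L. Here E is 0.75 and L is 0.40.

2. **Calculate the product sizes.** Subtracting the deletions from 202 bp leaves 156 and 135 bp. Panel amplicons normally span about 190–295 bp, and products under roughly 170 bp are suspect. Where possible, test a longer amplicon whose reads still cover the cut.

3. **Discount the forecast.** This step matters most. If missed alleles are scored as unedited, expect E × (1 − L), or 45%. If they are excluded, expect E × (1 − L) / (1 − E × L), or 64%. Size the experiment on the lower value, which describes only what is detected.

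4. **Pilot both assays on the same cells.** Compare allele-level rates and indel-length histograms. A shortfall confined to long deletions points to assay bias. Raw junction reads, per-cell depth and uncalled cells help separate library loss from calling failure. Good sensitivity on clones with other edits does not validate these deletions. If the pilot recovers them, remove the discount.

5. **Set the cell number.** Divide the target by the pilot's biallelic fraction and genotyping rate. Supposing values of 0.25 and 0.80, the laboratory needs 5,000 captured cells. Interpret zygosity cautiously, since a missed allele changes the genotype.

These formulas are planning estimates with a narrow evidence base. The cutoffs are provisional, length has not been separated from library or software effects, longer amplicons are an untested remedy, and bulk PCR has biases of its own.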